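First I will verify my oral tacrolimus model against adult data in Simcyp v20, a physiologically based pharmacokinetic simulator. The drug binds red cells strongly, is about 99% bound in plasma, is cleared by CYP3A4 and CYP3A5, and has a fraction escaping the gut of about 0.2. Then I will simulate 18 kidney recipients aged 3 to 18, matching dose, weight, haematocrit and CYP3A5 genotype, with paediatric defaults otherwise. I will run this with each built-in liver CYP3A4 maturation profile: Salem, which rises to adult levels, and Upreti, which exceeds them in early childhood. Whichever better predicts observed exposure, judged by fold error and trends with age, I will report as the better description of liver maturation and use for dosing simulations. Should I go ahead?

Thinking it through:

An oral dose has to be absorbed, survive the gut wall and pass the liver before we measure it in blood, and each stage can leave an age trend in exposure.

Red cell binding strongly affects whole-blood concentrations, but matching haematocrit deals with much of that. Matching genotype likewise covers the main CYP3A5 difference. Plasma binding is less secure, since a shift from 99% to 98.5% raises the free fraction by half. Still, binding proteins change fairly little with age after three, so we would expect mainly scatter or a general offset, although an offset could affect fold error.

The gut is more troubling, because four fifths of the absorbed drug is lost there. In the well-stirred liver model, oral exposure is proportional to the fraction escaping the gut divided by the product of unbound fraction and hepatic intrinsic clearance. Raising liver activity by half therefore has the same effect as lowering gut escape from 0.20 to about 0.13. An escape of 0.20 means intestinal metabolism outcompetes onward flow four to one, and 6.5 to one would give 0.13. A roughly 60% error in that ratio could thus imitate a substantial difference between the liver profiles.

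Our plan leaves that ratio to paediatric defaults, which adult data cannot verify. Since both organs change with age, a liver profile could win simply by compensating for the wrong gut curve. We need to know which curve each run uses.

Nothing in the set-up reveals the answer, but the defaults in v20 have been found experimentally to differ. Salem comes with an intestine that matures towards adult levels, whereas Upreti comes with no intestinal ontogeny. Exporting intestinal CYP3A4 abundance by age from both runs would quickly confirm this. Using Upreti in the gut as well can reduce overprediction, although the evidence is limited and inconsistent, so we should treat it only as a candidate.

We should revise the comparison, pairing each liver profile with the same three manually specified gut curves: maturing, flat and Upreti. We should also check whether a plausible binding offset changes the ranking. We can then use the best combined model for oral dosing in similar children, with little confidence that its fit establishes how the liver itself matures.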